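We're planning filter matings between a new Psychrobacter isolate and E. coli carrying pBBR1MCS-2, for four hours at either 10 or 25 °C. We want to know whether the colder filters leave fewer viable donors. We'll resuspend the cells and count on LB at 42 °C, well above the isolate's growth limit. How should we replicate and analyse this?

An untried recipient may take up a plasmid and be unable to propagate it, which empties any plate that depends on inheritance. This vector can fail in Psychrobacter, probably for that reason. Laboratories report different outcomes, so anyone wanting transconjugants should first check an empty native-replicon shuttle in their own strain.

It could happen on your filters too, but it can't reach your counts. No Psychrobacter will grow at your plating temperature, with or without the plasmid, and the donors maintain it regardless.

Keep your vector. Use independent cultures on perhaps four days, splitting each mixture between the two temperatures. Count at the start and at four hours, average duplicate plates, and compare the log changes in donor number as pairs, with day as the unit of replication.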